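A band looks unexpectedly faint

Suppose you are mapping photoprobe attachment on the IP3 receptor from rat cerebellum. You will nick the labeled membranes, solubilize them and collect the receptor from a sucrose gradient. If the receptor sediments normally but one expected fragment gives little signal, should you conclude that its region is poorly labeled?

Check whether the fragment is elsewhere in the tube. Nicked rabbit muscle RyR1 keeps its usual position while most of one strongly labeled piece stays higher, and your receptor could behave similarly. Set aside unfractionated digest and retain everything from the spin. On one gel, compare proportional amounts of digest, peak, combined other fractions and pellet, each labeled with and without excess ligand. Follow any depleted, competable band into individual fractions and establish its identity, for example by N-terminal sequencing. Judge the region only after counting its label in every location.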